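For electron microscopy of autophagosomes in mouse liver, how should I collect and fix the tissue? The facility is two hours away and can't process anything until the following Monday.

Fix immediately in your own lab and store the tissue wet until Monday. Use fresh 2.5% EM-grade glutaraldehyde and 2% formaldehyde in 0.1 M cacodylate or phosphate buffer, pH 7.4, unless the facility prefers its own recipe.

Under terminal anaesthesia, perfuse through the heart with a brief saline flush, then room-temperature fixative for five to ten minutes. If you need unfixed liver for blots, skip perfusion and submerge a thin slice within a minute. Either way, cut 1 mm cubes under fixative in a hood, since glutaraldehyde penetrates slowly.

Fix for two hours at room temperature and overnight at 4°C, then hold refrigerated in fixative diluted tenfold with buffer. Transport in full vials, cool but never frozen.

Match the lobe, collection time and feeding state across mice, because liver autophagy varies with meals.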